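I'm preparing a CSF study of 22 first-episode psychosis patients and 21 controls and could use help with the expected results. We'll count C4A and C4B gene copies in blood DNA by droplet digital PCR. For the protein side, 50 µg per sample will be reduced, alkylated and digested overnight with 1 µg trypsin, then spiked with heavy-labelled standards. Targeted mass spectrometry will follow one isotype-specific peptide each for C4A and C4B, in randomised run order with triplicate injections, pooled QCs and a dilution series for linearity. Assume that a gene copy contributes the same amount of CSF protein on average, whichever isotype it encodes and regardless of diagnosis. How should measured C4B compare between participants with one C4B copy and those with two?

Under the stated assumption, two C4B copies supply twice the protein of one, so the question is whether the measurement preserves that ratio. As rough estimates, CSF contains 0.4 mg/mL total protein and 1 to 2 µg/mL C4. A 50 µg sample therefore represents about 125 µL and holds around 1 pmol of C4, or 250 fmol per gene copy in a typical four-copy genome. Because C4 is only about 0.5% of the protein, doubling C4B barely changes the denominator, and loading equal protein cannot compress the ratio appreciably.

Digestion deserves a look because the heavy standards arrive afterwards and cannot correct its losses. One microgram of trypsin is about 40 pmol, facing roughly 50 nmol of cleavage sites. That requires around a thousand turnovers per enzyme, which is comfortable overnight. An extra C4B copy adds less than 0.1% to that workload. Cleavage may be incomplete, and endogenous inhibitors may remove some trypsin, but the fraction recovered should be independent of copy number. Such losses would bias absolute concentrations or the C4A to C4B comparison, while cancelling when the same C4B peptide is compared between people.

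The remaining risk is a signal floor or ceiling. Injecting 1 to 2 µg of digest delivers roughly 5 to 10 fmol per copy, normally above the quantification limit and far below saturation. A background equal to one copy's signal would be needed to reduce the ratio to 1.5. That is unlikely, since the isotype peptides differ in mass and fragments, and the dilution series checks the working range.

Measured C4B should therefore average about twice as high with two copies as with one, in patients and controls alike. With perhaps ten one-copy participants and ordinary variation in CSF protein, an observed ratio of roughly 1.5 to 2.6, with some overlap between individuals, would fit that expectation.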